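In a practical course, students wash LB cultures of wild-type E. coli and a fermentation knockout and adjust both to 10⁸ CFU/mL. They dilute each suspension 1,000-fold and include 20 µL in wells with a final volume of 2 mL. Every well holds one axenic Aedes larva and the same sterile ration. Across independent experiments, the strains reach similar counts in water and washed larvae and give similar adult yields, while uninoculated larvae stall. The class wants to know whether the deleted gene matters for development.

Question 1. When can normal development give a misleading impression of a bacterial knockout?

It can mislead when larvae receive a heavy inoculum, around 10⁸ CFU/mL, grown in rich medium. Digesting those cells probably supplies nutrients that compensate for the missing pathway, and even a substantial defect can disappear.

Question 2. Does that concern apply to these wells?

It does not, because 10⁸ describes only the stock. Starting density equals diluted stock density times added volume divided by final volume. Here that is 10⁵ CFU/mL × 0.02 mL / 2 mL, or 10³ CFU/mL. The wells received very little broth-grown material, and the bacterial populations had to build their biomass from the larval ration.

Question 3. How should the class analyze and interpret the result?

They should make the usual comparison, fitting adulthood with a binomial mixed model that has strain as a fixed effect and experiment as a random effect. If it shows no difference, they can report no detectable effect of the deletion on this diet, with a confidence interval. Growth and colonization were comparable, and no further dilution is needed.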